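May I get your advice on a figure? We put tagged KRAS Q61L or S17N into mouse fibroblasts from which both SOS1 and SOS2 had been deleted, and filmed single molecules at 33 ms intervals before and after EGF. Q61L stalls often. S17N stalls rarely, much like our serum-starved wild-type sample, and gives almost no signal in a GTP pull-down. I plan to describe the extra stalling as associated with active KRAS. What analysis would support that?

The ordinary comparison will do. S17N can stall more than active KRAS when EGF recruits a slow exchange factor for it to hold on to. Your cells lack both SOS proteins, so that route is absent, and S17N sits at baseline as its inactivity would suggest.

1. Select movies with under one molecule/µm² and tracks at least ten frames long.
2. Mark stalls of five or more frames inside a 50 nm radius, after confirming that your localization precision supports that radius.
3. Calculate stalled time over tracked time for each cell, along with stall frequency and zone size.
4. Compare Q61L with S17N at the same times after EGF, and show starved wild-type as the baseline.
5. Put the pull-down results for all constructs beside the tracking results.

Trapping patterns vary from lab to lab, so check that stalling and GTP loading agree across your own replicates. If they do, keep S17N as the inactive comparison in these cells and describe the figure as you planned.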